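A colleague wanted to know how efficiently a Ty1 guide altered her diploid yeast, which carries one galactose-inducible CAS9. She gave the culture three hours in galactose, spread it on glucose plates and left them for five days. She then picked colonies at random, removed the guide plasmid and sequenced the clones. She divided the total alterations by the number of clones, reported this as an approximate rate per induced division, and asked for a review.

Her calculation is appropriate. Trouble arises when cells spend days on galactose, because survival then favors those that have lost CAS9, probably through the cutting itself. Such clones carry alterations but were exposed for an unknown time. Here induction ended after three hours, and the five days were spent on glucose, so there was no prolonged killing to select for loss of the gene. She can report events divided by clones as planned, with the usual notes that this assumes one division and that Cas9 may persist after the switch.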